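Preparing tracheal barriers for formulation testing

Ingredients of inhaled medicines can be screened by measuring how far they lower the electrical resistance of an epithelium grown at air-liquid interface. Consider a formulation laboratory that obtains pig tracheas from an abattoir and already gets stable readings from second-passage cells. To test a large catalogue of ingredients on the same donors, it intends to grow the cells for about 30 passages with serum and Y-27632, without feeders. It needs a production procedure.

Expand the cells at 2% O₂, then differentiate them at ambient oxygen without withdrawing Y-27632. This advice rests on limited work with pig cells from below the trachea. Its extension to tracheal cells is plausible but untested, so the procedure includes a check.

1. From isolation, keep cultures humidified at 37 °C under 2% O₂, 5% CO₂ and balance nitrogen. Maintain a portion at ambient oxygen for comparison.
2. Use collagen I-coated vessels and 3:1 DMEM:F12 containing 10% serum, standard cFAD supplements and 10 µM Y-27632. Mixed cell shapes are expected until passages 10 to 13. Freeze stocks at intervals.
3. Plate 200,000 cells/cm² on inserts and allow two to four days for the sheet to close.
4. Empty the upper chamber and incubate at ambient oxygen, with differentiation medium and Y-27632 underneath.
5. For each donor, follow pilot inserts at the intended screening passage for three weeks or more, both with and without inhibitor.
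6. Calculate resistance as (sample ohms − blank ohms) × membrane area in cm². Good cultures can hold above 1,000 Ω·cm². Stain separately for cilia and mucins, allowing for weaker differentiation than at early passage.

An ordinary incubator seems appropriate for a tissue that faces air, but expansion multiplies basal cells, whose niche may contain less oxygen. After about 30 passages at ambient oxygen, cells from the lower airways still grow well, express the usual markers and cover an insert. They then almost always detach within about two weeks at the interface, regardless of the oxygen or inhibitor supplied at that stage. The mechanism is unknown, and success at passage 2 gives no assurance against it.

In a formulation screen, this collapse could be mistaken for damage from an ingredient. Begin dosing only once untreated pilots have kept their barrier.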